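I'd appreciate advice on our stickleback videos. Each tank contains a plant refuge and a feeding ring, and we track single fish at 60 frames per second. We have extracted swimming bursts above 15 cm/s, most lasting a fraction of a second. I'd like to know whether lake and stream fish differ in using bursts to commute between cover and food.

Most people would first tally the zones touched during each burst. That undercounts commutes, because a fish can slip out of cover and glide into the ring while below your cutoff. Instead, append roughly one second of track to both ends of every burst, then classify the path as refuge, ring, both or neither. Watch some clips to confirm that this captures the glide. Present the lake and stream proportions for the bare bursts alongside those for the lengthened paths, and base conclusions about commuting on the latter.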